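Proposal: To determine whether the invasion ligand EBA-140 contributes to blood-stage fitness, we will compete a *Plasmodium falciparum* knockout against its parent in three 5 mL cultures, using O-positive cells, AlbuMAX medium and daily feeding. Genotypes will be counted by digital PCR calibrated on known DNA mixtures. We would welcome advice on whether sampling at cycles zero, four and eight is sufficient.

Review: Unequal detection of the two alleles is the obvious objection, and your calibration answers it. The schedule, however, assumes that there is a single rate of decline to measure, when only one nutritional setting is being tried. Fitness belongs to a genotype and its surroundings together, so both the conclusion and the time available to reach it can change with the recipe.

In AlbuMAX, expect this knockout to slip so slowly that you might call the ligand unimportant. In human serum, it can nearly disappear within five cycles. The evidence is narrow and the mechanism unknown, but your design could miss a large cost, and your schedule would be too sparse to follow it.

I recommend running the competition simultaneously in 0.5% AlbuMAX II and in 10% non-immune, blood-group-compatible serum, with the same base and red cells. Allow two extra cycles beforehand for each line to adjust separately to each medium. Then mix synchronized rings 1:1, and sample at mixing and every 48 hours for eight cycles. For each well, regress the log odds of the knockout on cycle number, dropping points outside the quantifiable range. Report the negative slope for each medium, and test whether the slopes differ.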